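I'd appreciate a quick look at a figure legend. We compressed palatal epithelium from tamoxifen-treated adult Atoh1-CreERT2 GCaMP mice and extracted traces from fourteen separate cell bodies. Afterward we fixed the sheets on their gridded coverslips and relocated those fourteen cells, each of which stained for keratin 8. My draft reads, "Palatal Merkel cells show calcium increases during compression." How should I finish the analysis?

Keep your legend. That wording would be unsafe if it rested on the reporter alone, because this driver can mark many other oral epithelial cells that also react to compression. However, you matched every trace to a single keratin 8-positive cell, which establishes its identity whatever else was labeled. You have no need to repeat the work with VGLUT3-Cre. Plot each background-subtracted trace as (F − F0)/F0, with F0 taken before the stimulus, show the matching stain alongside it, and report the fourteen as responding Merkel cells.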